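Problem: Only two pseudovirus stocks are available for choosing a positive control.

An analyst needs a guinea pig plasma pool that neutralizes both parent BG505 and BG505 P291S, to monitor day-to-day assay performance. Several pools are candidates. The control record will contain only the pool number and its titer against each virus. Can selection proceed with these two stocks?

Go ahead with the two-virus comparison. Additional mutants become necessary when P291S loss is used to claim 241/289 hole specificity, since some guinea pig C3/V4 antibodies are stopped by the same change. This record names no epitope, and a titer is valid wherever the antibodies bind.

Dilute each pool serially in duplicate against both stocks, including VRC01, virus-only wells and cell-only wells. Fit the curves and read the dilution giving 50% neutralization. Choose a pool whose two titers both fall comfortably inside the assay's range.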